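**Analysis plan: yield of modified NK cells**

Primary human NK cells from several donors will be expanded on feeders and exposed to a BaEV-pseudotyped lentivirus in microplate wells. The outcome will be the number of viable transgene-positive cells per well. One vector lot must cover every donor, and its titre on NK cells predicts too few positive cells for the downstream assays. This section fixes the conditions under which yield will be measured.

We will bring the transduction medium to 3 centipoise with methylcellulose, at the concentration published for the 56 kDa grade, counting the liquid added with cells and vector. We expect roughly five to eight times the transduction of ordinary medium, with no detectable loss of viability or killing. Quintupling the dose would only about double it. Commercial enhancers will be omitted, as most are weaker and they give no additional gain. BaEV will be retained because thickening leaves maximum NK transduction with VSV-G unchanged. Cells will be washed after 24 hours and scored on day nine.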